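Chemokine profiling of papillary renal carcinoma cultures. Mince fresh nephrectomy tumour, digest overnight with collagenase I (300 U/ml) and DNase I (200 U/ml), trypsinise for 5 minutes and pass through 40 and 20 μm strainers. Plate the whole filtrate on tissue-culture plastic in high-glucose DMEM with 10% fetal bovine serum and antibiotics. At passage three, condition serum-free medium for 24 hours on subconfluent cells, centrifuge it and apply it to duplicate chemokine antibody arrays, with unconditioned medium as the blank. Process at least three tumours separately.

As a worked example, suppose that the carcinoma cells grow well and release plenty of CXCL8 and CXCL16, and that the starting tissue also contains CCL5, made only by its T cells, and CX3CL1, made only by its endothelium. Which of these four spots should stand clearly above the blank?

I'll follow each chemokine's source from the tissue to the membrane. Digestion releases carcinoma cells, T cells and endothelial cells, and single cells of all three can pass a 20 μm strainer. Chemokine already present in the tissue is diluted away through feeding and passaging, so a spot needs a living producer at passage three. T cells don't adhere appreciably or expand without stimulation and IL-2, so they leave with the medium changes, taking the CCL5 source with them.

Endothelium gives me more pause, because some could attach and release CX3CL1 that I would then credit to the carcinoma. To produce a clear spot, though, it would have to remain a meaningful part of the culture and shed enough of this membrane-bound chemokine within 24 hours. Primary endothelial cells do poorly on uncoated plastic in DMEM and serum without endothelial growth supplements, and three passages alongside vigorously growing carcinoma cells should reduce them to a trace at most. CD31 staining could confirm that, but I don't expect carryover to change the pattern.

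Could I lose the two carcinoma products along the way? CXCL8 is soluble and accumulates readily. CXCL16 starts as a transmembrane protein, so some stays on the cells, but the example specifies plentiful release, and that shed form remains in the supernatant after centrifugation. Modest losses to plastic would not erase either signal.

I expect CXCL8 and CXCL16 to stand clearly above the blank, with CCL5 and CX3CL1 at or near background despite their presence in the original tumour.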